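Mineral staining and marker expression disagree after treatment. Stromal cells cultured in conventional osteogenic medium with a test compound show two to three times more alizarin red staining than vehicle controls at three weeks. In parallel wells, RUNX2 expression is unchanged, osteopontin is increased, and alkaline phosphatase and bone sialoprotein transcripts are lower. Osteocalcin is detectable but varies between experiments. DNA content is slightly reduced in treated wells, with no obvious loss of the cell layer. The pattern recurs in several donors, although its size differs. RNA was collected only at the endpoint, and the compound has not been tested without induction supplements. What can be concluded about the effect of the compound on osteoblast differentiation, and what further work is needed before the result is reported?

The compound increases alizarin red staining, but these data do not show that it promotes osteoblast differentiation. Lower alkaline phosphatase and bone sialoprotein with reduced DNA make dystrophic mineralization the leading concern. Free phosphate can itself lower both transcripts and raise osteopontin, so the compound may be increasing its release from beta-glycerophosphate. Osteopontin also responds to stress, and variable osteocalcin adds little. Earlier maturation remains possible because endpoint RNA could miss a peak, although bone sialoprotein would usually stay high.

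First, incubate compound and vehicle in osteogenic medium in cell-free wells and on fixed cell layers. Increased staining there indicates precipitation or dye interaction. Alongside, treat live cells in growth medium and in osteogenic medium with no, 2 mM and the usual beta-glycerophosphate, or with 3 mM sodium phosphate (pH 7.4) instead, which bypasses enzymatic release. Phosphate effects vary between labs, so check phosphate in spent medium and markers in each condition. Include a dose range with LDH release or live/dead staining, since dying cells nucleate mineral even in intact layers.

Next, measure RUNX2, SP7, COL1A1, ALPL, IBSP and BGLAP at days 3, 7, 14 and 21, with alkaline phosphatase activity at days 7 and 14. Quantify calcium and phosphate colorimetrically in acid extracts of layers washed without phosphate buffers. A molar calcium-to-phosphate ratio well below bone's 1.63 suggests nonspecific precipitation. Report these alongside DNA, and analyse at least three donors as the biological replicates. Earlier marker peaks and collagen-associated mineral at nontoxic doses would support differentiation. If ambiguity remains, withdraw the compound before adding beta-glycerophosphate and see whether the advantage persists.

Until then, the defensible wording is "increased alizarin red staining under osteogenic conditions without a corresponding increase in osteoblast markers at day 21."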